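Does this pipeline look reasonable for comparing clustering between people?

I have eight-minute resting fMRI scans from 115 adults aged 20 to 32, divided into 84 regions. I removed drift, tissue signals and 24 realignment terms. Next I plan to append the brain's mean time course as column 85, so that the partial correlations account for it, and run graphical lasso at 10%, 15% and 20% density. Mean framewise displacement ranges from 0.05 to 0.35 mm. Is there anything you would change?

Drop column 85. Conditioning on it sounds equivalent to removing it, but expect clustering's relationship with head motion to stay the same, possibly because the penalty suppresses that node's edges. Graphical lasso is motion sensitive at about 5–25% density and becomes largely insensitive only above that.

To reduce the dependence, regress each regional series on an intercept and the mean time course, then fit the residuals. This advice has little replication, so compare clustering–displacement correlations with and without regression, using a paired bootstrap over participants. Report both versions, since regression can distort group contrasts.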